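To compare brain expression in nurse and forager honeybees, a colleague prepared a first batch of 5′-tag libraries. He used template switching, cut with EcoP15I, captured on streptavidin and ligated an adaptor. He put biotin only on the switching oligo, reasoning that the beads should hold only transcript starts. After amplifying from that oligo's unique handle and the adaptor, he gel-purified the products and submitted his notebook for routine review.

His reasoning considers the beads alone, whereas a contaminant matters only if it survives capture, PCR and sizing together. The poly(A)-end fragments he avoided lack the switching oligo's handle and should amplify poorly anyway. Byproducts of an unmodified oligo-dT primer, by contrast, can reach the sequencer. They may form when the enzyme copies that primer and jumps to the switching oligo, gaining both biotin and handle. A gel cannot remove those that match the tag length.

For the next batch, he should use 5′ biotin-TEG on both oligos, at about 1.2 µM each, and on both primers in the brief PCR that makes the cDNA double-stranded. Modifying the oligo-dT curbs these byproducts. The handle must remain exclusive to the switching oligo, or captured poly(A) ends could amplify too.

The mechanism is unproven, and the reduction is poorly documented. Before replacing existing libraries, he should remake one from the same brain RNA, sequence both versions shallowly and score the unfiltered reads for forward or reverse-complement primer matches.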